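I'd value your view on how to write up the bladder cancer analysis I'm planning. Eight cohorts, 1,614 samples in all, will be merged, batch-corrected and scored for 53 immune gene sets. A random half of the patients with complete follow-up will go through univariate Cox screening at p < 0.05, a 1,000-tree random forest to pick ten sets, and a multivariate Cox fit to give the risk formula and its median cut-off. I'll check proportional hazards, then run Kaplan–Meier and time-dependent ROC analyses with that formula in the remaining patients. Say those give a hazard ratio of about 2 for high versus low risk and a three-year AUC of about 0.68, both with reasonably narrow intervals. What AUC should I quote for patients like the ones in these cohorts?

Quote the three-year AUC of about 0.68, with its confidence interval. My first thought is whether all that screening and forest selection inflates it, but those steps, the coefficients and the cut-off all come from the training half. Overfitting there won't flatter the score in the remaining patients. Batch correction does see both halves, though without using outcomes it should contribute very little optimism. And since you're asking about patients like these, a random held-out half is the appropriate test. I'd describe it as modest discrimination on internal split-sample validation, and report the hazard ratio of about 2 alongside it.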